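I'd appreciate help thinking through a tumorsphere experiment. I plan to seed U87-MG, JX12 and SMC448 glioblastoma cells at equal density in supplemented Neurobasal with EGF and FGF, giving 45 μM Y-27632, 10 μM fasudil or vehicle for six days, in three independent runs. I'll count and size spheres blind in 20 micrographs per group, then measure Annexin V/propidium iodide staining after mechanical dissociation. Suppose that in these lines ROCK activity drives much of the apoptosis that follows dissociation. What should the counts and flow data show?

Let's follow the cells from seeding. They have just been dissociated, so on our assumption many vehicle cells enter apoptosis within the first day or so. With either inhibitor, more survive to found spheres or join neighbouring cells, and that head start carries through six days of growth. Some spheres will merge, but fusion would have to be much greater with drug to erase the gain in number. Measuring size alongside number helps us recognise that, although we should read the counts as sphere formation without assuming clonality.

Next we ask which deaths reach the cytometer. Cells that died on day one may have fragmented and will be lost in washes or the debris gate. Trituration then ruptures some cells regardless of ROCK, adding PI-positive events to every group, while fresh apoptosis takes time to develop. Flow therefore captures recent death plus handling damage and will probably understate the early rescue. This should narrow the gap, but gives us little reason to expect a reversal. We should collect the medium with the spheres and keep trituration and time to staining consistent.

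We might also wonder about other targets, since both drugs can inhibit kinases such as PKN at these doses, particularly Y-27632 at 45 μM. To change our prediction, those effects would have to outweigh the rescue from a major cause of death. That is unlikely at concentrations cultured cells commonly tolerate, and agreement between two different inhibitors would support a ROCK effect, though their targets partly overlap.

We should see more spheres, probably larger ones too, with both Y-27632 and fasudil than with vehicle, with the magnitude varying by line. Flow should show a higher Annexin V-negative, PI-negative fraction and fewer Annexin V-positive cells, probably by a more modest margin than the sphere counts suggest.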